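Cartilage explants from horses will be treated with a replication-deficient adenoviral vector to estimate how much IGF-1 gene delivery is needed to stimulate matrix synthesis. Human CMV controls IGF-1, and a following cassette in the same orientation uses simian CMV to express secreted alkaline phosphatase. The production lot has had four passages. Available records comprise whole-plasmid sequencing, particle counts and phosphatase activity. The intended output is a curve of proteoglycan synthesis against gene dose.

Lot integrity will be established before any explant is dosed. Promoters from human and simian CMV remain similar enough, at roughly 61% identity, to recombine while adenovirus multiplies. A few passages can leave IGF-1 in only a small minority of genomes, with particle yield and phosphatase activity still looking healthy. An uncorrected curve would then make cartilage appear unresponsive.

Purified lot DNA and parental plasmid will be cut with enzymes that release the IGF-1 gene. Fading of that fragment against backbone bands, together with the band predicted for a hybrid promoter, will indicate deletion. Quantitative PCR will give the IGF-1 to backbone ratio in virus, which will be divided by the plasmid's ratio. Multiplying genome dose by this value gives the maximum intact dose, to be used on the horizontal axis.

Substantial loss will trigger rebuilding with human CMV and the unrelated EF1α promoter, each cassette having a different polyadenylation signal. Little is known about how loss varies among backbones and transgenes, so we will assume no fixed rate and will test the new lot too.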